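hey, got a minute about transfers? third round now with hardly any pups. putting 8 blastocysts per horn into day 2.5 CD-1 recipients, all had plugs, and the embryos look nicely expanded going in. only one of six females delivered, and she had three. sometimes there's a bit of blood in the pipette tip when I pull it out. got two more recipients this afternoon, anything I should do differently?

The blood is my main suspect. It usually means the pipette has scraped the endometrium or caught a vessel, and clots can trap embryos or block the tip. Eight per horn into day 2.5 CD-1s is fine, so I'd keep that and check these, likeliest first:

1. Go gently on entry. Hold the fat pad, pick a vessel-free spot a few millimetres below the uterotubal junction, and puncture with a 27 to 30G needle. Use a flame-polished pipette just wider than the blastocysts and slide it 3 to 5 mm along the lumen. It should glide. If it resists, you're probably in the wall, so back out. If the tip gets bloody before delivery, reload into a clean pipette.
2. Make sure the embryos go in and stay in. Load them close together in about a microlitre or less, with a small marker bubble behind, and stop as it reaches the tip. Wait a few seconds, withdraw slowly, then rinse the pipette into a drop under the scope to look for stragglers.
3. Confirm pseudopregnancy, since a plug doesn't guarantee it. Look for corpora lutea on the ovary before transferring, and skip a female with none or with a ballooned, fluid-filled uterus. Check that plug morning is being counted as day 0.5.
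4. Keep everything warm. Load only once she's anaesthetised, use M2 on the bench, and give her a heat pad and your usual analgesia.

If you can, practise on a culled female with a little blue dye before this afternoon. It should run freely along the lumen, whereas a local bleb means you're in the wall.

Note which horns bleed, and weigh both females today and ten days later. A clear gain followed by no pups suggests late loss or cannibalism. If they stay empty, have an experienced colleague transfer half your next batch, which will separate technique from embryo quality.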